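Ranking wall-digesting enzymes by their power to soften plant tissue is the purpose of the leaf infiltration assay I've been reading about. These pectate lyases vary widely in their preferred pH, so a single buffer can nearly silence a good one. Each needs its own buffer and matching blank.

My other reading concerns lung cells derived from stem cells. They fill a dish sooner than the donor cells used as their benchmark, so equal time in culture lets their identity drift. Plating them later helps. I take from both that standardising a condition can leave candidates unequally far from their best.

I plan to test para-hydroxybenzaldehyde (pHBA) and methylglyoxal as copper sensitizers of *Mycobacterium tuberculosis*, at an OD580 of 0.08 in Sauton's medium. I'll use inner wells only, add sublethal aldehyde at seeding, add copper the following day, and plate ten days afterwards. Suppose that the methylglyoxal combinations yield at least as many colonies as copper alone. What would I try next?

I too have standardised something across unlike candidates, and could be hiding one's ability. The gap before copper is my buffer pH, or my culture period, and it would lead me to write off methylglyoxal.

Unlike a sluggish enzyme, though, a mistimed aldehyde can act in the opposite direction, so I need plates countable both ways. Methylglyoxal protects when it comes first and sensitizes when it comes with copper. pHBA sensitizes when it comes first and seems protective otherwise. Why remains unsettled.

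I'd therefore add fresh methylglyoxal together with copper, keeping 1.2 mM pHBA 24 hours ahead. Each schedule would get several copper doses around 30 µM and its own untreated and single-agent wells, all plated from undiluted through 10⁻⁶.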